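Can the commonest member of a mixture go unseen? On the first version of one microRNA counting panel, it can. The panel may miss miR-124 even when it dominates induced neurons, making every other microRNA's share look larger. The reason is unknown, and quantitative PCR is needed to expose the gap.

In general, a process that handles many sequences together need not preserve their proportions, and what it loses may be impossible to guess.

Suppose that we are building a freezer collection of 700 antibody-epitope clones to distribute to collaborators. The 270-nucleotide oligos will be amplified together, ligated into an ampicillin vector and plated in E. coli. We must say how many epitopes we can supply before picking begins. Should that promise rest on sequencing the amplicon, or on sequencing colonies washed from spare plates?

Cloning takes the panel's place here. An epitope abundant in the amplicon may be scarce among colonies, so a promise based on the amplicon is likely to be too large. The difference is that a second assay can correct a faulty count, whereas we need physical clones and must remake those lost.

Use the plates. Cloning can strongly skew even balanced pools of one length, by an unresolved mechanism, leaving amplicon forecasts some 10 to 45 percentage points too high.

1. Harvest plates bearing many more colonies than the intended pick, and save others from that transformation.
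2. Sequence the harvested plasmids with minimal amplification.
3. Forecast from these frequencies, scoring undetected designs as zero and allowing for faulty clones.
4. Promise only what that forecast supports.
5. Reclone or reorder depleted epitopes as a smaller pool, since further picking will seldom find them.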